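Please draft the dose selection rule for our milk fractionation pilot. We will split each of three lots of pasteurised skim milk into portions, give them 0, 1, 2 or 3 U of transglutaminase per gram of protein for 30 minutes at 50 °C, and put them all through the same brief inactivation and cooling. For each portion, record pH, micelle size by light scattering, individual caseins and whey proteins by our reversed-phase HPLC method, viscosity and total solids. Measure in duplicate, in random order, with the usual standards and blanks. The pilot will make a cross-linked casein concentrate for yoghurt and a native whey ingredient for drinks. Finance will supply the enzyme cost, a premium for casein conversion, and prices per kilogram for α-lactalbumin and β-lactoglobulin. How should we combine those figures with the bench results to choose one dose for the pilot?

The arithmetic is a margin per tonne of milk, but it only finds the right dose if any loss of saleable whey protein shows up as a smaller HPLC peak. Lot variation does not trouble me, since every lot receives every dose. Heating is shared with the zero-dose portions, and random order takes care of drift.

What I cannot take for granted is that the whey peaks still contain only whey protein after treatment. Transglutaminase joins caseins through bonds that survive denaturing and reducing sample buffers. Those polymers may elute as a broad smear beneath α-lactalbumin and β-lactoglobulin. I would then count the same casein twice, once for the conversion premium and again at whey prices, with an error that grows with dose and could conceal real whey losses. I cannot be sure of overlap on our gradient, but duplicates would agree and untreated standards would look perfect either way. A denaturing assay of whole milk also counts whey protein that is no longer native.

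Precipitation at pH 4.6 should remove the casein, its polymers and most denatured whey together, at the cost of one extra injection per replicate. Conversion can still come from the fall in monomeric casein peaks, although I would treat small differences there as approximate.

I will price the whey proteins from the pH 4.6 supernatant of each portion, corrected for dilution and precipitate volume. For each lot and dose, the gain over untreated milk is the conversion premium, plus the change in each soluble whey protein multiplied by its price and expected recovery, minus the enzyme cost. Among doses whose pH, micelle size and viscosity suit the plant, the pilot gets the lowest whose mean gain is within one standard error of the best, using the three lots as replicates. If none beats untreated milk, the enzyme does not pay at these prices.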